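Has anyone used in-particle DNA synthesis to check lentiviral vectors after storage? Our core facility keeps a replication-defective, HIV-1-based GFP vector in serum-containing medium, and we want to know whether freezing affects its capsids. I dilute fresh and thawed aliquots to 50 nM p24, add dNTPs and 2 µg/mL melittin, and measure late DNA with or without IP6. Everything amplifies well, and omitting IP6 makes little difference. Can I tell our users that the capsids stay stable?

You cannot conclude that yet. Your melittin may permit synthesis while leaving enough envelope to hold the cores together. That mechanism is speculative, but below around 2.5 µg/mL at your p24 level, late DNA can appear without added IP6. Good amplification therefore says little about the capsids themselves.

Begin with a no-dNTP reaction to rule out leftover transfer plasmid. Then treat both fresh and thawed vector with 0, 1, 2.5, 5, 10 and 20 µg/mL melittin, splitting each condition between 40 µM IP6 and none. After 16 hours at 37°C, measure early and late DNA.

Calculate fold dependence as late copies with IP6 over late copies without, writing "at least" when the denominator is at background. Compare storage conditions at a shared dose where dependence has reached a high plateau and supplemented fresh vector still yields well. Try 10 µg/mL first. If raising melittin reduces only the unsupplemented signal, your original treatment was probably too mild.

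The threshold is poorly documented, and serum lipids could shift it, so repeat the titration when your medium or melittin lot changes.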